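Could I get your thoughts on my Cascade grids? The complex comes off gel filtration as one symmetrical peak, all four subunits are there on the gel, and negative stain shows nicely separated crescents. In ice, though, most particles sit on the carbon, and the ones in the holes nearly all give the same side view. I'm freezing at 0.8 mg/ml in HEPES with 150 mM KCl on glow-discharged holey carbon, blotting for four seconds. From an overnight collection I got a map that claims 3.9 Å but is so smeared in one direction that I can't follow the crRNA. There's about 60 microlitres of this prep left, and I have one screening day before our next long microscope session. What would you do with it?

Your prep sounds fine. The smearing is preferred orientation, probably from the air-water interface, so I'd spend the day on detergent and support films.

1. Concentrate about 40 µl to roughly 2.5 mg/ml, enough for three or four grids, because detergent reduces particle numbers. Add CHAPSO just before freezing, at 4 and 8 mM. This is my best bet for new views.
2. Dilute 5 µl to about 0.1 mg/ml for graphene oxide or 2 nm continuous carbon, waiting 30 seconds before blotting. This exploits the particles' liking for carbon, though it may favour another view.
3. Use 6 µl for two unmodified grids, preferably holey gold, for tilting. Keep the remainder to repeat the winner, or to try a double application, which helps saturate the carbon and fill the holes.

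Collect a few hundred movies from the best two or three grids, including slightly thicker ice, and choose by the range of 2D classes. Use a blob picker, since templates from your current map can miss rare views. Save the winning grids themselves for the long session.

If nothing broadens the views, collect at 30 to 40° tilt with patch CTF estimation and merge with your existing data. Judge the result by directional FSC and crRNA continuity, as the global resolution will flatter it.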